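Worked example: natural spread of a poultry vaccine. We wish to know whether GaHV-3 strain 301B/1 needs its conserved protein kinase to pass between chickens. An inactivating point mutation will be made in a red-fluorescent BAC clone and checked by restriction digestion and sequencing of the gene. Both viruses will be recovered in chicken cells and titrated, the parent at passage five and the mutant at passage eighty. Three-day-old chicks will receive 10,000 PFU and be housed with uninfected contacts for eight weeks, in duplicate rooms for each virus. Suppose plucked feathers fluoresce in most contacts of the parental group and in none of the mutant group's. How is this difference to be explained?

The difference cannot be assigned to the kinase. The mutant stock has failed to spread detectably, but its much longer history in culture could explain that entirely.

A few passages shared by both viruses would be little cause for concern. Here the mutant has had seventy-five more than the parent. Growth in culture selects for replication in cells and does nothing to preserve the functions needed for shedding from feather follicles and infecting another bird. Marek's disease virus and its relatives accumulate mutations over such long passage, and commonly become attenuated and lose transmissibility. A virus with an intact kinase might therefore give the same result at passage eighty.

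The planned checks do not resolve this. Restriction digestion misses most small changes, sequencing one gene says nothing about the others, and checks on the BAC precede any changes acquired during passage. Equal doses match infectivity in culture only, while duplicate rooms test the same stock twice. The fluorescent tag could also have been lost, so contacts should be tested by PCR.

The experiment should be repeated with both viruses at the same low passage, with their genomes sequenced, alongside a revertant in which the point mutation has been repaired. Infection of the inoculated birds should also be confirmed. If the mutant then fails to reach contacts while the parent and revertant do, the kinase is required for natural spread.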